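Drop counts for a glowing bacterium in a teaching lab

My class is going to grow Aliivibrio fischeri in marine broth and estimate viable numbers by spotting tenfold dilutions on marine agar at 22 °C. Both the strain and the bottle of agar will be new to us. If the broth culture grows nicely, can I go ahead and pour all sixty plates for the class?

Pour a few first, because healthy broth growth doesn't promise countable spots. The fish bacterium Edwardsiella ictaluri CIP 81.96 grows well in brain-heart infusion broth, yet makes patches instead of colonies on the corresponding agar. Adding bovine liver catalase at 100 U/mL makes it countable. You have a different species on a different medium, so I can't say that this carries over, but if it does your students will have nothing to count.

Autoclave a small batch of marine agar, cool it to 45–50 °C, and add fresh, filter-sterilized catalase to half at 100 U/mL. Dry all the plates alike and spot one dilution series on both kinds. Incubate at your 22 °C and examine them the next day and at 48 hours, allowing longer if the colonies are still tiny.

Should both kinds fail, check surface moisture, your dilutions and whether the enzyme bubbles in hydrogen peroxide, then try again. Should they give equal numbers of distinct colonies, pour the sixty plain. If catalase gives cleaner separation or more colonies, pour them with catalase.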